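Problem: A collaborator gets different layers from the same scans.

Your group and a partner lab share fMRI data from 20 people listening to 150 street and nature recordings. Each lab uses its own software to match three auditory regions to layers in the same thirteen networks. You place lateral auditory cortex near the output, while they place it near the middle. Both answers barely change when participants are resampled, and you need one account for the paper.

Likely cause: The pipelines may use different metrics. Regression can suppress units that do not resemble the brain, while representational similarity analysis (RSA) includes them unweighted. Resampling within either pipeline cannot detect this.

Remedy:

1. Run both on identical inputs. For cross-validated ridge regression, record each region's median best layer across voxels. For RSA, record the layer whose stimulus dissimilarities (1 − Pearson r) have the greatest Spearman correlation with the region's.
2. Exclude networks that do not outpredict a standard filterbank. Transform layers to (index − 1)/(number of layers − 1), then average over participants.
3. Make the diagnosis by correlating depths across network-region pairs, first between independent participant halves for each metric and then between metrics. Low values between halves point to noise. High values between halves with a much lower value between metrics point to metric dependence, which a larger sample is unlikely to cure.
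4. Test the regional ordering under each metric with paired signed-rank tests across networks, and verify that it disappears with weights permuted within layers.

What to publish: Show both labeled mappings together, since neither is known to be the correct one. Build the paper on their common ground, even if that is only which region lies deeper.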